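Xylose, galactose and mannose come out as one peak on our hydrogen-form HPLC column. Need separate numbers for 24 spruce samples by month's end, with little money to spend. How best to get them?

Borrow a lead-form column, such as an Aminex HPX-87P or Shodex SP0810, and run it on your HPLC with refractive index detection. Adjusting the hydrogen-form method won't resolve those three sugars.

Use degassed ultrapure water at 0.6 mL/min and 80 to 85 °C, flushing all acid from the system before connecting the column. Neutralise acidic samples to pH 5 to 6 with calcium carbonate, filter at 0.2 µm and use a de-ashing guard, because sulfate damages the column. At about 35 to 50 minutes per injection, duplicates and standards take two or three days. Run a mixed standard at spruce-like ratios first, since abundant mannose can swamp arabinose. If you need total sugars in liquors, hydrolyse the oligomers beforehand in 4% sulfuric acid at 121 °C for an hour, alongside recovery standards.

If you can't find a column this week, ask a university wood or pulp lab for a quote on anion exchange chromatography with pulsed amperometric detection. It handles minor sugars better, and 24 samples may cost less than a new column. If you already have a GC, alditol acetates are another cheap route, though more laborious.

Keep your existing results, as the three sugars should add up to roughly the merged peak.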